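When we turn our picture of a good result into an admission requirement, we stop seeing good results of any other kind.

Consider single-cell biology, where software groups genes into patterns and analysts keep those matching known pathways. After a chromatin regulator is disturbed, one pattern may match nothing and still reflect real variation, possibly because each cell switches on different genes. Delete it, and the cells look more uniform than they are.

Now take a problem in vaccines.

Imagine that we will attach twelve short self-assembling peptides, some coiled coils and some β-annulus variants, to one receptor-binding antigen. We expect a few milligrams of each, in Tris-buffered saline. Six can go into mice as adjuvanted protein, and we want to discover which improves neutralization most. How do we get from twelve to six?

You probably pictured a nanoparticle, and if we admit only what fits that picture, any other route to success vanishes. Our pathway test would be light scattering, and our unmatched pattern the apparent monomer. We would announce that all our winners were particles, having tested nothing else.

The analogy only tells us where to look. The particular fact, so far from one peptide on one antigen, is that a fusion can seem monomeric by both dynamic light scattering and size exclusion with multi-angle scattering and still be substantially more immunogenic. Perhaps it assembles in crowded tissue, or perhaps the peptide engages immune cells.

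So remove constructs that are impure, precipitate, express too poorly or no longer bind. Give some credit for slower receptor release or longer lymph node residence, without demanding either. Then immunize with both peptide families, apparent monomers included, against unfused antigen at the same dose and adjuvant.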